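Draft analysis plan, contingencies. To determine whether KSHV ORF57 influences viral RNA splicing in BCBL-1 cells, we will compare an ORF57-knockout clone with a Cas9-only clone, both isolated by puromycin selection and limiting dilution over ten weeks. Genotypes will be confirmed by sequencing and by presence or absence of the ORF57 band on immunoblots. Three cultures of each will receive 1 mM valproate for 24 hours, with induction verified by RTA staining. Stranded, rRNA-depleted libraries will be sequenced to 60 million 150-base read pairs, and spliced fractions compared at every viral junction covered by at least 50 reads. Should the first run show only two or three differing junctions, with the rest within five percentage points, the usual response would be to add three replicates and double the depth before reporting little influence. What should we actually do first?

More sequencing helps if noise is hiding an effect. Fifty reads gives an imprecise fraction, but agreement within five points across nearly all junctions does not suggest large effects lost in scatter. More cultures would also just resample the same two clones. I should ask whether those clones provide the intended contrast.

BCBL-1 carries many viral episomes, so incomplete knockout is a concern, but sequencing and an absent band in induced cells would argue against substantial residual protein. Compensation during ten weeks of culture is conceivable, although ORF57 is largely silent in latency, leaving little pressure to adapt to its loss. Stranded libraries deal with antisense overlap, and RTA staining excludes outright induction failure.

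I am less sure of the control. A day of valproate is a regimen established for bulk BCBL-1 cultures, whereas this control descends from one drug-selected cell. Clones can differ considerably in episome load and in how far reactivation proceeds. RTA lies upstream of ORF57, and a band scored only as present does not show a normal amount. The control could pass every listed check while making little ORF57. I would then be comparing low with absent, and similar splicing would say little about what a full dose does. Weak reactivation could also leave responsive lytic junctions below the coverage threshold.

That is only a risk, but I am fairly confident it is the one to resolve before buying more libraries. I would first induce parental BCBL-1 alongside both clones and measure ORF57 by quantitative immunoblot, interpreted against each culture's RTA-positive fraction. If the control matches the parent, I would report little influence at the covered junctions in these clones at 24 hours. If it falls well short, I would rebuild the comparison in cells that induce ORF57 normally.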